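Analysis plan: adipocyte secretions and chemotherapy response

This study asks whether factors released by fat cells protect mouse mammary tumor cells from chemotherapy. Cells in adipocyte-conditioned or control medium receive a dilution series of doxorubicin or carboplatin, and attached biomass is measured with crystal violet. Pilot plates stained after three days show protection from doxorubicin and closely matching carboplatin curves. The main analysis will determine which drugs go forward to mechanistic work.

Carboplatin will not be dropped until a longer exposure has been tested. Early staining may count fatally damaged cells as survivors and conceal substantial protection, regardless of replicate precision or the doxorubicin result. Whether that happens in this system is unknown.

We will therefore compare parallel 72-hour and 120-hour exposures in at least three independent experiments, keeping untreated cultures growing. Signals will be normalized within each medium and duration. We will report IC50(conditioned)/IC50(control) for each duration, with confidence intervals from per-experiment log ratios. Any negative conclusion will name the durations tested.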